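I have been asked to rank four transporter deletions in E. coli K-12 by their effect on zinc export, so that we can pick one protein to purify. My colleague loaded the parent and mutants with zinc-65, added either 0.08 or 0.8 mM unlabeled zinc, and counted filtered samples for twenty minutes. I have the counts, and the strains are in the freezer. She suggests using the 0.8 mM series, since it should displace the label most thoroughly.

Before ranking anything, I need to know what 0.8 mM does to each strain. Losing exporters can cut zinc tolerance over a hundredfold, so the parent's harmless chase could flood a mutant. Surplus zinc may inhibit the cells or crowd tracer away from the remaining exporters. The stronger chase could take a third or more off the measured rate, and I would credit that to the missing protein.

I will therefore measure each strain's half-inhibitory concentration for growth (IC50) and start near a tenth of it, keeping a large excess over tracer. Even 0.08 mM may be too much. I also need ICP-MS totals before and after several doses, because counts cannot show unlabeled zinc.

Then I will fit C(t) = C0 × exp(−kt) and compare k and retained label, alongside unchased controls. Wherever label loss slows while total zinc soars, I will go lower before ranking. The evidence for this slowdown comes from one species, so my own dose series must show whether it applies here.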